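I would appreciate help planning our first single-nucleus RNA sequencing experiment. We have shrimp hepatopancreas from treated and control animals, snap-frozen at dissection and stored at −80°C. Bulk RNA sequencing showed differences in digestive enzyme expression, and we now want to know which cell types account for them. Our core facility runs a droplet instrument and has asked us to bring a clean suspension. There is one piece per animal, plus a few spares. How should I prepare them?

Use a buffer with no detergent, and keep the disruption to about two minutes. Frozen hepatopancreas releases its nuclei as it thaws in buffer. The customary five to ten minutes of mincing in 0.03% Tween-20 therefore acts on nuclei that are already exposed and can leave them unusable. Do not count on RNase or protease inhibitors to prevent this.

1. Make a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂.
2. For mincing, mix 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. For washing, mix equal volumes of stock and water and add RNase inhibitor to 40 U/mL.
3. Transfer 10–50 mg of tissue directly from dry ice into 1 mL of mincing buffer in a well on ice.
4. Cut it finely with spring scissors for one minute. Pipette for 30 seconds with a P1000 and 30 seconds with a P200.
5. Without any lysis incubation, strain through 40 µm and then 20 µm mesh, so that debris cannot block the instrument's channels.
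6. Rinse the well and both strainers with 1 mL of mincing buffer, and add 3 mL of wash buffer.
7. Spin at 500 g for five minutes at 4°C. Resuspend in 20 µL of wash buffer per milligram of starting tissue.

Practise on a spare, because the support for this approach is qualitative and the times and salts have not been optimized. After staining, you should see free, smoothly outlined nuclei with little debris. Handle them more gently if they bleb or rupture. If they swell, compare these buffers with versions containing the salts at full stock strength. A poor yield may mean that nuclei were destroyed, so work the tissue harder only if you can see them trapped in cells or fragments.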